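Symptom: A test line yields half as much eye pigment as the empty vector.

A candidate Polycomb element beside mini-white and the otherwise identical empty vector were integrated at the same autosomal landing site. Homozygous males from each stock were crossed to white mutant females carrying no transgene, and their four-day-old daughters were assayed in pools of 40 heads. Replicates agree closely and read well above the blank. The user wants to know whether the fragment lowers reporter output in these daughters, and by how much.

Take the difference at face value. Extra care is needed when pigment is compared between heterozygotes and homozygotes, because mini-white alone can increase far more than twofold and conceal pairing-sensitive silencing. Here, the mothers carried no transgene, so every assayed daughter has one copy. No assumption about the effect of a second copy enters the comparison.

Subtract the blank and calculate the ordinary ratio:

Repression index = empty-vector pigment / test pigment.

Half as much pigment gives an index of 2, meaning twofold repression of pigment output. Report both means and the index, with uncertainty carried through from both sets of replicates. The flies already share a landing site, age and sex, and the signal is comfortably measurable, so no further normalization or additional genotype is needed to answer this question.

State that the fragment represses the reporter in heterozygous adult eyes at this site. Whether Polycomb proteins cause the reduction, and whether the fragment acts similarly at its native locus, are separate questions.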